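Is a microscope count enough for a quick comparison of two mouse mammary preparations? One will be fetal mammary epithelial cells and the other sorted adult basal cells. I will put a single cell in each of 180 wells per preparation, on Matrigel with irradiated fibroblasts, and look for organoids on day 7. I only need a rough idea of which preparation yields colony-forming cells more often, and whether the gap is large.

Yes, for those two populations and that level of precision.

Counting by eye goes wrong in this culture when adult CD61+ luminal cells are in the comparison. About half of their wells containing colony-forming cells (CFCs) look empty, so they appear less frequently productive than basal cells when the frequencies are similar. Such a comparison calls for replating pilot wells from each population, including the empty-looking ones.

You have adult basal and fetal cells. Inspection misses few positive wells in the first and a negligible number in the second, so it will show a large gap in the same direction as replating would. That holds whatever makes the luminal wells hard to spot.

Go ahead as planned:

1. Plate both preparations under the same conditions, and record how many wells received a cell.
2. On day 7, examine every well and apply the same definition of an organoid to both preparations.
3. Score each well once as positive or negative, however large its structure is.
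4. Divide positive wells by seeded wells for each preparation, and give a binomial confidence interval.
5. Compare the two fractions. Treat a narrow gap as unresolved, since there is sampling error and a slight basal undercount.

Call the reported numbers visible organoid frequencies, because that is what you will have measured. For these populations they are a reasonable rough guide to which one yields CFCs more often.

The count won't tell you how many CFCs each clone contains, or how many cells could have formed colonies straight from the sorter. It also won't establish stem cell activity, which takes transplantation. Your question depends on none of those things.

Count the organoids on day 7 and make your rough comparison from them. There is no need to add a week of replating for this purpose.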